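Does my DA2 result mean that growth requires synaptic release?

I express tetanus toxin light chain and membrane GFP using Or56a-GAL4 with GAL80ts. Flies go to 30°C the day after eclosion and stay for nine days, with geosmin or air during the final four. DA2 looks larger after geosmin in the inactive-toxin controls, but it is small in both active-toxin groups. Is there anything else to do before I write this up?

Best answer: Your flies were only a day old when they began nine days of full induction. Young olfactory axons are particularly easily damaged by this toxin, and 30°C produces a lot of it. Injury could explain both the small DA2 and its failure to grow. Your control leaves that possibility open, as inactive toxin neither silences nor injures.

Have someone hide the labels, then examine your images for beads, fragments and lost axons. Next, repeat with less toxin. Keep both genotypes at 17°C through development and roughly eight adult days. Transfer them to 27.5°C just for the four days of geosmin or air, and dissect around day 12. Express each volume relative to its genotype's air median.

This recipe has a narrow basis, one receptor class, and does not guarantee intact axons. Inspect them again, and use older flies or cooler, briefer induction if needed. Also image geosmin responses in projection neurons to establish that release is blocked. Be aware that the delay will miss any plasticity unique to very young adults.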